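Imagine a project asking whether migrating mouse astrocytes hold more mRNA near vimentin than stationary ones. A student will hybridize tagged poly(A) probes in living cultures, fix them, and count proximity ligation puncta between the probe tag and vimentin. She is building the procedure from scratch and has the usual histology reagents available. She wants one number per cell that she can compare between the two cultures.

Question 1. Most people would begin with paraformaldehyde and Triton. What is a better starting point?

Answer. She should use methanol for 10 minutes and acetone for 2, at −20 °C, after a 15-minute recovery from probe delivery. In A549 cells this produces more ligation signal than 1% paraformaldehyde and Triton, even with microtubule-stabilizing buffer. Astrocytes will plausibly follow suit, and trying costs little.

Question 2. Would bright probes and sharp filaments show that a fixative is suitable?

Answer. No. Probe volume and vimentin staining are similar under those two treatments even though the puncta counts differ. She must examine the ligation signal itself, confirming that it all but vanishes with untagged probes or depolymerized vimentin. Matched coverslips would reveal any fixative advantage in her cells.

Question 3. What number should she report?

Answer. She should divide whole-cell puncta by probe volume. That value changes with preparation, and the highest is not automatically the most accurate. She should therefore process both cultures identically in methanol and acetone and express migrating cells relative to stationary ones.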